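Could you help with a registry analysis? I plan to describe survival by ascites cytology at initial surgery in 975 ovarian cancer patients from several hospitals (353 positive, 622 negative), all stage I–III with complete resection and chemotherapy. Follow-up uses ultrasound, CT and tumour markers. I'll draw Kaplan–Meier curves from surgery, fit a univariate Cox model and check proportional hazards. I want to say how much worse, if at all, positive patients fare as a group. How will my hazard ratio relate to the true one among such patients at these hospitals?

The target is the survival difference between positive and negative patients as they actually present. Positive patients probably have more advanced stage, different tumour types and more ascites, and these differences could explain much or even all of an excess hazard. They are nevertheless part of what those groups are. They would undermine a claim that cytology is causal or independently prognostic, but they do not bias this descriptive comparison, and adjusting for them would answer a different question.

Unequal observation is the error that might fail to cancel. Closer imaging of positive patients could bring recurrence dates forward, but shifts of weeks or a few months are small against years of follow-up and do not alter the recording of death. Loss to follow-up would need to be substantial and related to prognosis differently between groups, and nothing described suggests that. Both groups share the same eligibility criteria and starting point.

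The univariate hazard ratio should therefore estimate the true unadjusted ratio among such patients at these hospitals, within sampling error, and will probably exceed 1. With 300 deaths, for illustration, the 95% interval would span roughly 0.8 to 1.25 times the estimate. It should be reported as unadjusted, alongside the curves, and read as an average over follow-up if hazards prove non-proportional.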